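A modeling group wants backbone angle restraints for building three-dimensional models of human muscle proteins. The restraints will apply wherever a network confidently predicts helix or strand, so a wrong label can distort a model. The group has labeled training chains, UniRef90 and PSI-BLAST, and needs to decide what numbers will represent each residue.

Most people would try sigmoid-transformed round 3 scores. However, round r's profile is roughly S_r = log(q_r/p), where q_r holds amino acid frequencies estimated from its hits and p holds background frequencies. Successive rounds admit remoter relatives, so q_r probably drifts from the query's local structure. A sigmoid then compresses strong scores.

This suggests training on the concatenation x = [one-hot, S_1, S_2], with 40 raw profile values per residue. Early rounds may gain a point or two, and raw scores less. Findings differ, so validate against the customary input before deriving restraints.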